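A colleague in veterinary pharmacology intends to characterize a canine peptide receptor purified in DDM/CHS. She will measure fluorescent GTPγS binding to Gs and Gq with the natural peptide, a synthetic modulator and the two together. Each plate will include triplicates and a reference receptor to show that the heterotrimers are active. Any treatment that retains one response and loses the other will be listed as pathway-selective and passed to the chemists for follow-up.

She should add a repeat in lipid before any treatment goes to the chemists as pathway-selective. Her triplicates measure precision and her reference receptor checks the G proteins, but neither tests whether a lost response depends on the detergent.

That dependence is real for truncated human mGlu5 in LMNG/CHS. VU0424465 alone drives both Gs and Gq, whereas VU0424465 with glutamate drives only Gq. Her rule would classify the pair as excluding Gs, even though it activates Gs in bicelles. Her receptor and detergent may behave differently, but she cannot assume that they are exempt.

I suggest the following revision.

1. Run the detergent screen as planned, and record lost responses as absent in DDM/CHS.
2. For each such result, split a single receptor preparation. Leave one portion in detergent and put the other into 12% bicelles of DMPC:CHAPSO at 2.8:1. This mixture works for truncated mGlu5 and is a sensible first attempt here.
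3. Test both portions against both G proteins with no ligand, peptide, modulator and the combination. Include bicelles lacking receptor as a blank.
4. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, and follow the signal at 15 °C for 10 minutes.
5. Verify that the peptide still activates the receptor in bicelles. An inactive sample cannot inform a judgment about selectivity.
6. After subtracting background, compare the Gs:Gq ratio for the candidate treatment with that for peptide alone, using the bicelle values.

A response that comes back disproves total exclusion, though an altered ratio may still reveal a useful preference. A response that stays absent for that treatment, while the peptide elicits it in lipid, strengthens her case. I would approve the plan with this addition and forward only the treatments whose preference persists in bicelles.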